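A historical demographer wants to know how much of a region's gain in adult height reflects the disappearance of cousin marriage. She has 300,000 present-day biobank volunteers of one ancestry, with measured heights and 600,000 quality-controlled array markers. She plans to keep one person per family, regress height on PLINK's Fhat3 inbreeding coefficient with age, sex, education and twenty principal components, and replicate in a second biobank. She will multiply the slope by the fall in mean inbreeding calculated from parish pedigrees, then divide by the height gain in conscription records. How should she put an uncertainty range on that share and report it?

An interval for this share is meaningful only if a unit of Fhat3 has the same effect on height as a unit of pedigree inbreeding. Cousin marriage passes long stretches of an ancestor's chromosomes down two lines and reunites them, making everything within them homozygous, including rare recessive variants absent from the array. Among present-day volunteers, few of whom have closely related parents, much of the variation in Fhat3 may instead come from chance homozygosity at common markers. That tracks rare variants poorly and gives extra weight to regions with many correlated markers.

The risk is therefore a precise slope on the wrong scale. If rare variants drive the loss of height, it would probably understate the effect of cousin marriage, although the size and even the direction of the bias depend on the genetic architecture, and findings on it differ between research groups. A second biobank would be likely to reproduce it.

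Relatedness and broad population structure are less troubling, given one person per family and twenty principal components. Social differences between families that did and did not marry cousins are only partly captured by education, and remain a stated assumption. Parish pedigrees miss remote links, but recent cousin marriages are what they record best.

She should replace Fhat3 with the fraction of the autosomal genome in runs of homozygosity longer than about 5 Mb, which her markers can resolve and which corresponds much more closely to recent pedigree inbreeding. She can then repeatedly draw the slope from its sampling distribution, the fall in inbreeding from a bootstrap over parishes, and the height gain from its own error distribution, computing the share each time. The report should give the median and central 95 percent range, in both millimetres and percent, conditional on the modern slope applying to the historical conscripts.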